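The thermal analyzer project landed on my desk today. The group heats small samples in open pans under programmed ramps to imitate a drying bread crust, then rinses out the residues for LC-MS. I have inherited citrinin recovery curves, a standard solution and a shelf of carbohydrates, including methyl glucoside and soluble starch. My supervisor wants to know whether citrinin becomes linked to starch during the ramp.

My first instinct is the glucoside, since I could dissolve the residue and inject it. But it can use up citrinin and leave next to nothing identifiable, and changing the heater gives me no reason to expect otherwise. An empty chromatogram would settle nothing. Nor can the recovery curves distinguish binding from breakdown.

So the pans get starch, at 2 µg citrinin per milligram. I will pool 100 mg of residue, add 2 mL water and 100 µL heat-stable α-amylase, and allow half an hour at 95 °C to cut up the polymer. Then I will mix the supernatant with four volumes of acetonitrile, centrifuge, and dilute to 40% acetonitrile.

Which masses do I want? Subtracting only water points to an ester I would hardly see. Taking off CO₂ as well gives positive ions at 369.154 for glucose, 531.207 for the disaccharide and, less securely, 693.260 for the trisaccharide.

These identities rest on little evidence. I will run pans of each component alone and check for elution before citrinin and a fragment at 207.102.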